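A chemist coating graphite from two merging reagent streams would naturally assume that slower flow always gives a thicker film. Past a certain point, however, the film gets thinner. Iodine, a byproduct, probably collects in the lingering liquid and captures the radicals that build the coating.

A biologist can be similarly surprised when breast cancer cells, left for days in one medium, barely respond to estradiol. Their own secretions probably blunt the response, and daily replacement of the medium helps where extra hormone doesn't. In both cases, something made along the way seems to take control.

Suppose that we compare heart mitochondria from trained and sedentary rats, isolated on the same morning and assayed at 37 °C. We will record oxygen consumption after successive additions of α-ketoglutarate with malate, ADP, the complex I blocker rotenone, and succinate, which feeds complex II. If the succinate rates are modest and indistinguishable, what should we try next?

This chamber also retains whatever its contents make. The counterpart of the iodine and the secretions would be oxaloacetate, a metabolite that inhibits complex II and could depress both groups until a training effect vanishes. Because it forms inside the mitochondria, the practical remedy is to consume it there.

In mouse brain mitochondria, earlier substrates matter despite rotenone: α-ketoglutarate leaves succinate rates at least 40% lower than glutamate does, probably because it favours oxaloacetate formation while glutamate removes it. For rat heart, this is only a suspicion. Split each preparation, starting one half as before and the other with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Keep later additions identical. If the suspicion holds, the glutamate runs should be faster, and you should compare the groups on those.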